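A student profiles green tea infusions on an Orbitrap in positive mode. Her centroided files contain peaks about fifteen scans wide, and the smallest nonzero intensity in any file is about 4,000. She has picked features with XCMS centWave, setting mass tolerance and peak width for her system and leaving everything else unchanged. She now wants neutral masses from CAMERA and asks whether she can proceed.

**1. The smallest recorded intensity is about 4,000. Why does that matter?**

By default, centWave keeps only traces with three scans at an intensity of 100 or more. This prefilter is absolute, so its effect depends on the reported scale. Every signal here clears 100, and her peaks span far more than three scans.

**2. When would that default cause trouble?**

It causes trouble when real ions have very small values, as in centroided TripleTOF files. Protonated ions mostly survive while weaker adducts and fragments disappear. CAMERA needs at least two related ions in a group, so many compounds then receive no mass. With such files, one starts from `prefilter = c(0, 0)`.

**3. What should this student do?**

She should keep her feature table and proceed, since the intensity cutoff has removed nothing. She can group with `groupFWHM`, mark isotopes, refine with `groupCorr`, and run `findAdducts`. As usual, she should overlay the chromatograms behind important assignments, because neighboring compounds can resemble related ions.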